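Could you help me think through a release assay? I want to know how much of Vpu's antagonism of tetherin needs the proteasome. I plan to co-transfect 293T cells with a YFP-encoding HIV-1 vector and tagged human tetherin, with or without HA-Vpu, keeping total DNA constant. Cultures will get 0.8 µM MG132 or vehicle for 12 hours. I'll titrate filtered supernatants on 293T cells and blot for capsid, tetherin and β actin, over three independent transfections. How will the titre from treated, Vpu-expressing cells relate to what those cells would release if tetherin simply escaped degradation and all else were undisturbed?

MG132 traps ubiquitin in undegraded conjugates and drains the free pool, and HIV-1 budding and Gag maturation are sensitive to proteasome inhibition even without tetherin. Although 0.8 µM is a modest dose, 12 hours is ample time for this, and for some general stress on the cells. The loss could be severalfold, comparable to the effect you want to measure.

Your titre will therefore probably be lower than tetherin stabilisation alone would give, overstating how much Vpu needs the proteasome. The Vpu-negative wells won't correct this reliably, because tetherin already holds their titres near the floor, and steady actin won't show that budding is intact.

Add tetherin-free cultures, with and without Vpu, given MG132 or vehicle. Change the medium at dosing, and express each titre as a fraction of its matched tetherin-free control. Compare supernatant with cellular capsid too. Only the loss beyond that seen without tetherin reflects impaired antagonism. Even that is best called MG132-sensitive, since ubiquitin depletion also hinders sorting of tetherin to lysosomes.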